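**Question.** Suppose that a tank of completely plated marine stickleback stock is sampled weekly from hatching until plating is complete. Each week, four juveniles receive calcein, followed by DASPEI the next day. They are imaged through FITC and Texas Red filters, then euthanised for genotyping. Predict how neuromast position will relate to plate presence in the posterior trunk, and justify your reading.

**Model answer.** A weekly staining series can mislead if previous treatment changes what is detectable later. Repeated DASPEI reportedly does this in sticklebacks, so that new neuromasts are missed and seem to arise late. The evidence is mixed between laboratories, and designs that reuse fish should check it against first-time siblings.

That problem requires a second DASPEI exposure in the same animal. These fish are euthanised after their first, and the preceding calcein is compatible with it.

The images can therefore be read normally. Unplated segments should almost always have neuromasts only on the midline, while most plated segments should have them above or below it. Order fish by plate count and tabulate the two features by segment. Double staining each fish once is the appropriate way to infer this sequence.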